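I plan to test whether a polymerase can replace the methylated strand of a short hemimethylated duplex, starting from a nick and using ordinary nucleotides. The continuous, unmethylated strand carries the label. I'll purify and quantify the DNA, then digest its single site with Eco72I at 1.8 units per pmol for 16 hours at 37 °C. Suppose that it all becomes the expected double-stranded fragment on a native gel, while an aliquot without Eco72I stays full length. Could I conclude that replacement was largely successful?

Most people would first suspect a contaminating nuclease, but your intact aliquot and correctly sized fragment would answer that.

A subtler issue is that you rely on a single modification to make the starting material unreactive. Enzymes often work slowly through such obstacles, so a long reaction can yield product from material that never changed. Eco72I cuts roughly half of hemimethylated DNA under your conditions, and a half-cut lane could thus arise with no replacement at all.

That explanation, though, requires a substantial surviving band, and you are supposing that none remains. At this dose and time on short duplexes, complete cleavage is the behaviour of unmethylated DNA. You could read the gel in the ordinary way and conclude that the polymerase had replaced the strand through the site in most molecules.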